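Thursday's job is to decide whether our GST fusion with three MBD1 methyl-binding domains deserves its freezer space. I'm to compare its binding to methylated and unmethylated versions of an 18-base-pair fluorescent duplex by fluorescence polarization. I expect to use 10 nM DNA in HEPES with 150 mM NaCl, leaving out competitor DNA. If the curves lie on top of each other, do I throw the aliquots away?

That result wouldn't justify it. For this triple-domain protein, polarization with short DNA and no competitor shows little or no methylation preference at 150 mM NaCl. Raising the salt to 300–400 mM brings out a clear preference. Since laboratories disagree on this, I want to see it with our own aliquots.

I'll lay out six titrations, covering both duplexes at 150, 300 and 400 mM, each running from low nanomolar to several micromolar protein. I'll judge the fusion where the curves are furthest apart and, if they separate well, write that salt concentration on the box.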